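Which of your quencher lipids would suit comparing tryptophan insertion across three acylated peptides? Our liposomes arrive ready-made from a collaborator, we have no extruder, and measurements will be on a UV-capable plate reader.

I'd use 5-doxyl and 16-doxyl stearic acid, because both insert into ready-made liposomes from an ethanol stock. The first reports on the shallow chain region and the second mainly on deeper positions. Brominated or doxyl phosphatidylcholines give better-defined depths, but choose them only if your collaborator can include them when making the liposomes.

Start with 5 µM peptide and 500 µM lipid in 200 µL. Add each quencher to separate wells at 0, 2, 5 and 10 mol% of lipid from matched 10 mM stocks, bringing ethanol to 1% throughout. Mix immediately and incubate for 30 minutes.

Use black plates with low UV background, reading from the top with excitation at 280 nm (295 nm if tyrosine is present) and emission near 340 nm. Run triplicates and subtract matching peptide-free blanks. Include free tryptophan with liposomes and quencher to reveal signal loss unrelated to insertion. Try a few wells first to confirm that your signal is well above background.

Compare plots of unquenched over quenched intensity against quencher concentration. When both probes quench, a higher ratio of 16-doxyl to 5-doxyl slopes suggests deeper insertion, although this gives only a ranking. If only 16-doxyl quenches, leave that peptide unranked, because the probe's flexible chain may be looping up to a surface tryptophan. Call it buried only if liposomes also blue-shift its emission and strongly protect it from acrylamide. Check binding with a lipid titration, or by flotation if the signal barely changes, since weaker binding also reduces quenching. These fatty acids add negative charge, so for cationic peptides, cross-check with 0 to 0.2 M acrylamide.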